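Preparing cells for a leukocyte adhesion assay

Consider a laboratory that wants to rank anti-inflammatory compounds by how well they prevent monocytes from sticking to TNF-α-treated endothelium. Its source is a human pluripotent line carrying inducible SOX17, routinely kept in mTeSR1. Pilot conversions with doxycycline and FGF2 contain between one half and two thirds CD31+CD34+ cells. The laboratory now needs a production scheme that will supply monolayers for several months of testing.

Begin by adapting the undifferentiated cells to E8, an albumin-free medium, and bank them only afterward. Three passages is a sensible first choice. Maintenance history can account for roughly thirty percentage points of purity, which additional FGF2 should not be expected to recover. Scaling up the pilot unchanged would leave many unconverted cells in each monolayer, so adhesion would reflect a mixture of cell types.

For conversion, replace E8 with Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and 500 ng/mL doxycycline or more, and induce for at least four to five days. On day 2, dissociate the cells, reseed them more sparsely and begin 25–50 ng/mL FGF2, continuing to harvest. Select a harvest day from days 5–8 using CD31/CD34 co-staining and VE-cadherin. Expand in EGM-2 with SB431542, and verify that TNF-α induces ICAM1 before testing compounds.

The advantage of E8 is documented for just one embryonic line, and albumin is only a suspected cause. Before committing to a bank, therefore, convert adapted and unadapted cultures identically and compare them on the same day.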